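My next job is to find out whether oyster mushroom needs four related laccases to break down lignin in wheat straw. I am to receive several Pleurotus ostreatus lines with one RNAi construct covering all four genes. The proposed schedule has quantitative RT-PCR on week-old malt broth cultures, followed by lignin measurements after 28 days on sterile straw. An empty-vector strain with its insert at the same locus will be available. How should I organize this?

The measurement that matters most is missing from the schedule: each laccase transcript, on straw, at day 28. In Botrytis cinerea, five xylanase genes can all be silenced in tomato-extract culture, yet in leaves two of them are expressed above wild type. That is not established for oyster mushroom. If it carries over, though, normal lignin loss could persuade me that laccases are unnecessary while some are working hard. So I'll run a small check first.

1. I'll grow two RNAi lines and the empty-vector strain in both broth and straw, with at least three biological replicates. Matching the insertion site keeps insertion effects from passing as silencing effects.

2. I'll harvest broth at one week and straw at day 28, adding an earlier straw sample because colonization and decay unfold in stages.

3. I'll assay every laccase with its own primers, placed outside the construct's fragments, alongside stable, fungus-specific reference genes.

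4. I'll calculate ΔCq as the target's quantification cycle minus the mean reference cycle. Subtracting the control's ΔCq for the same substrate and day gives ΔΔCq. Provided efficiencies are close to 100%, relative expression is 2^(−ΔΔCq). The four results stay separate, because an average could conceal an overexpressed gene.

5. If all four remain low on straw, I'll confirm this in the final lines and require independent lines to agree on lignin loss. I'll also assay laccase activity, since Botrytis can retain over half its xylanase activity with all five transcripts reduced.

6. If one escapes, my first attempt at a repair will be a different fragment or a deletion, followed by measuring all four again. Screening more lines has no proven benefit, and related lines can share a failure.

Until all four are suppressed on straw, I will not assign a change in lignin loss solely to the silenced genes or describe the family as dispensable.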